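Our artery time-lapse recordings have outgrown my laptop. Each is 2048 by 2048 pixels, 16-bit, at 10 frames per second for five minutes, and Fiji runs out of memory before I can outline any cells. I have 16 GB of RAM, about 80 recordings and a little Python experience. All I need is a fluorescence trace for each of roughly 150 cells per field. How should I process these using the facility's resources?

I'd put the recordings on the facility's storage and extract the traces with a Python script that reads one frame at a time. Each recording is about 25 GB, or 2 TB altogether, but streaming needs very little memory.

Start with one file. Read it with tifffile, or a reader for your microscope's format, and average a few hundred frames in which the cells are clear. Segment that image with Cellpose and check the outlines, or draw them in Fiji, then save a label mask. For each frame, scipy.ndimage.mean with that mask and the list of labels gives every cell's intensity. Save the raw traces as CSV, then subtract background and calculate F/F0 from the prestimulus baseline.

Check the mask against early, late and mid-stimulus frames, because movement can mimic a response. If the artery shifts, register the frames first, using Suite2p's non-rigid registration if it also deforms. Shrinking outlines by two pixels reduces spillover between neighbours.

Once a few traces match Fiji's measurements, ask the facility to run one cluster job per recording, starting with two cores, 8 GB and two hours each. A simple loop on their workstation also works.

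If you'd rather avoid code, open each file as a virtual stack in Fiji and use Multi Measure in the ROI Manager. It's slower, but runs even on your laptop.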